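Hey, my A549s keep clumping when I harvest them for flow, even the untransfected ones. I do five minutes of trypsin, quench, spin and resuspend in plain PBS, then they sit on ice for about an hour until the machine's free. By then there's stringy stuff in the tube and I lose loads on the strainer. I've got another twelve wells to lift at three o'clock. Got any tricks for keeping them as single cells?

The stringy stuff is almost certainly DNA from damaged cells, which glues the rest together. For three o'clock:

1. Trypsinize just until they detach, quench with serum, pipette gently to single cells, and spin at 300 g for five minutes.
2. Resuspend in 100 µg/mL DNase I in HBSS with about 5 mM magnesium for 10 to 15 minutes at room temperature. Leave EDTA out here, as it blocks the enzyme.
3. Spin, flick the pellet loose, and hold on ice in calcium-free, magnesium-free PBS with 2% FBS and 2 mM EDTA, at about a million cells per mL.
4. Strain just before running.

If you have no DNase, the FBS and EDTA buffer alone should help a lot. Harvest closer to your slot if you can, and try Accutase if clumps persist.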